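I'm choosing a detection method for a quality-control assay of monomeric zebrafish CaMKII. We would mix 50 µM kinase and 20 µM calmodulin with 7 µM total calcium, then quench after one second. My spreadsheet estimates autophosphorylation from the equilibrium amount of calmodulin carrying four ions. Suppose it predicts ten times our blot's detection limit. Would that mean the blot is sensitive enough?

Counting that as a tenfold safety margin could leave you with blank blots. In monomeric CaMKII models with limiting calcium and fast readouts, your type of calculation can exceed lobe-resolved kinetics by roughly two orders of magnitude. For zebrafish proteins at your concentrations, that is a risk to check as follows.

1. Build rate equations for calmodulin with zero to two ions on each lobe, giving nine free and nine kinase-bound forms. Constrain the constants with dissociation data and microscopic reversibility.
2. Share the 7 µM calcium among all species, so that binding lowers the free concentration.
3. As starting values, give paired subunits a phosphorylation rate near 1 per second with full calmodulin, and 0.05 to 0.1 per second with one filled lobe.
4. Compare the one-second yield with the spreadsheet exactly as you meant to use it.

If they disagree, plan around the kinetic estimate. Run a pilot quench beside a dilution series of phosphorylated standard to establish the absolute signal, and choose the blot if that pilot clears its detection limit.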